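A microbiologist imaging a flow chamber naturally assumes that bacteria which stay put under flowing medium are attached. Yet the flow used for growth is so gentle that settled cells and loose clumps remain too, and are stained as biofilm. A faster flush, mild enough to spare real biofilm, clears them.

The general point is that surviving routine handling doesn't prove attachment. Whatever lingers beside a structure is added to its total until something separates the two.

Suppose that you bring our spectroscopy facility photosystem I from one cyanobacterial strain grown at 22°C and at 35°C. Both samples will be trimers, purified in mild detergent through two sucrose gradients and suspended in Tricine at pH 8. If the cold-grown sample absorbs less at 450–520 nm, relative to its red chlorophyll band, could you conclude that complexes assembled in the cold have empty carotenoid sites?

Not from those spectra alone. Your gradients, like the growth flow, may leave loose material behind, and our instrument adds it to the integral pigment as indiscriminately as the stain does. Extra carotenoid riding on the warm-grown sample would make fully occupied cold-grown complexes look deficient. Whether temperature affects carryover needs testing.

Two gradients can leave unequal amounts of loosely bound carotenoid on photosystem I, so we advise a third as your flush. Measure aliquots first. Dilute the remainder twofold without sucrose, and spin both samples together on 10–30% gradients at 240,000 × g for 12 hours. Keep dodecyl maltoside at 0.05%, since harsher treatment could strip integral pigment. Bring us the trimer bands, and we will overlay the two cold-minus-warm differences. If the deficit merely shrinks, repeat the gradient. Attribute it to the complex only if it persists, with the chlorophyll difference unchanged.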